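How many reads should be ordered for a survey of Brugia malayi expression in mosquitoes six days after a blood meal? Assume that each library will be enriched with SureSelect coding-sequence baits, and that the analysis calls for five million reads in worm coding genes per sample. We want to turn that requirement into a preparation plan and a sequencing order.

Of N sequenced reads, a fraction t maps to the worm. Of those, a fraction c is coding. The coding count is therefore C = N × t × c, which gives N = C / (t × c).

It is tempting to set c near one because the baits target coding sequence. However, abundant rRNA passes through capture of total RNA, leaving c at about 0.2 to 0.3. Prior poly(A) selection removes nearly all that rRNA and brings c to about 0.5.

If t were 0.5, five million coding counts would require 40 million reads at c = 0.25, or 20 million at c = 0.5. In practice, each prep has its own t, and total RNA needs roughly two to six times more sequencing overall. This makes selection the default.

These values differ between labs, so measure both fractions in shallow captures of your lowest-burden sample, with and without selection. Map to host and worm together and exclude rRNA-overlapping genes from C. Retain multimappers, since dropping them hides rRNA and inflates c. Keep total RNA if its N is affordable. Otherwise, use selection if it lowers N, and order that many reads.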